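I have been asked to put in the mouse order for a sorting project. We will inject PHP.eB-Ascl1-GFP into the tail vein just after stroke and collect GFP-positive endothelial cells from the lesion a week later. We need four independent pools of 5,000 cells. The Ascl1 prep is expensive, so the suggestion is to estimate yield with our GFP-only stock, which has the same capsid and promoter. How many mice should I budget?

The order depends on how many green endothelial cells an Ascl1 mouse yields, and I can't safely take that from another cargo. A week after stroke and intravenous PHP.eB, endothelium makes up about half the labeled cells with GFP alone but about 1% with NeuroD1-GFP, even with capsid and promoter matched. Ascl1 might behave quite differently from NeuroD1, but anything approaching a fiftyfold error would leave my tubes nearly empty.

Perhaps NeuroD1 helps stalled vector cross injured vessels, or perhaps its cassette makes too little GFP to show there. The sorter misses those cells either way, so my steps are the same.

1. I give Ascl1-GFP to about three stroke mice and GFP alone to another three, at the project's dose, route and injection time. This is the step I cannot cut. A healthy reporter group will show what the stroke adds.
2. On day 7, I stain matched lesion regions for GFP, CD31, NeuN and Ascl1, and score the endothelial and neuronal shares of green cells in each mouse. An earlier harvest won't substitute, since the NeuroD1 gap is only about fourfold on day 3.
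3. I make a first estimate of yield from each vector's own counts, then check it by cytometry in additional mice, using our real dissociation protocol.
4. I divide 5,000 by the GFP-positive endothelial cells recovered per Ascl1 mouse and round up to get mice per pool. I multiply by four and allow for our usual surgical losses.
5. If green vessels are scarce, I hold off calling the endothelium negative. I could isolate it regardless of GFP and measure the vector's Ascl1 RNA, then discuss whether a GFP gate suits the project at all.

Today I will order only the mice for the pilot and the cytometry check. The main order will be calculated from the Ascl1-GFP yield.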